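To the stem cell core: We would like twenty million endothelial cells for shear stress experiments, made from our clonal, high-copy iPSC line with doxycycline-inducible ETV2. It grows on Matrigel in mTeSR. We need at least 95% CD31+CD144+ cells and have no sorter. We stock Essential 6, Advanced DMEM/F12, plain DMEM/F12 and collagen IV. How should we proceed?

Your request fixes the driver of conversion but leaves open what the cells sit in while it works. Even a strong fate switch can succeed in one environment and stall in another, because cells keep receiving other cues. Here, any of your three bottles might seem adequate for ETV2, since none is a pluripotency medium. Yet a poor choice could send many unconverted cells into your flow chambers.

Purity can depend heavily on the induction medium. Plain DMEM/F12 can give over 90%, whereas LaSR, made from Advanced DMEM/F12, can give about 30%. Insulin alone can lower purity, and both your other media contain it, although the full explanation is unknown. Not every lab sees this, so compare your three media in a small plate by day 3 flow cytometry before scaling up.

Our starting recommendation is to seed 200,000 cells/cm² in mTeSR with ROCK inhibitor. Next day, switch the nearly confluent layer to plain DMEM/F12 with only 1 µg/mL doxycycline for three days. Accept the cell loss, then replate at 30,000 cells/cm² on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2 to rebuild numbers.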